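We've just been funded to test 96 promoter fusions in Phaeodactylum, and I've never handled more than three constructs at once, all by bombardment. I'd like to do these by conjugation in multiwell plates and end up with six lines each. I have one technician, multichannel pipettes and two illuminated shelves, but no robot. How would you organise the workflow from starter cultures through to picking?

I'd run four staggered batches of 24 constructs, mating in 12-well plates and selecting on individual Petri dishes. First take three constructs through the whole process to learn what yield to expect at this scale.

- Prepare donors in advance. Put verified episomes carrying oriT, CEN6-ARSH4-HIS3 and Sh ble into E. coli containing pTA-Mob, and freeze stocks in a fixed plate map.
- Start liquid diatom cultures two weeks ahead. Four days before mating, spread 5 × 10⁶ cells in 50 µL per well on well-dried half-strength L1 agar with 5% LB. Including LB at this stage improves growth and colony yield, and lets you mate in the same well. A few resident bacteria are fine, but reduce heavy contamination first and check the pilot for overgrowth.
- Grow donor starters overnight with gentamicin and the episome's antibiotic. Dilute 1:50 into 10 to 15 mL, harvest at OD600 0.8 to 1.0 and concentrate a hundredfold in SOC.
- Overlay each lawn with 50 µL of donor. Let it absorb, give 90 minutes at 30°C in darkness, then recover for two days in light at 18 to 20°C. Include a known reporter and a no-donor control in each batch.
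- Resuspend each well in 500 µL and spread on half-strength L1 with 50 to 100 µg/mL zeocin. Expect colonies in 10 to 14 days.
- Pick eight per construct to keep six. Patch onto selection, confirm the promoter junction by PCR and transfer to 96-well plates, one construct per column.

That makes eight master plates, which you should duplicate. Maintain selection, since episomes are lost without it.

Have your technician handle donors while you prepare diatoms, and use one shelf for starters and recovery and the other for selection and picked lines. At one batch a week, allow about three months including the pilot and repeats. Repeat failures as full-size matings, and use that format throughout if the pilot gives fewer than about ten colonies per well. For those, spread about 2.5 × 10⁷ cells per dish of the same 5% LB agar, harvest after four days to 5 × 10⁸ per mL and mix 200 µL of each partner.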